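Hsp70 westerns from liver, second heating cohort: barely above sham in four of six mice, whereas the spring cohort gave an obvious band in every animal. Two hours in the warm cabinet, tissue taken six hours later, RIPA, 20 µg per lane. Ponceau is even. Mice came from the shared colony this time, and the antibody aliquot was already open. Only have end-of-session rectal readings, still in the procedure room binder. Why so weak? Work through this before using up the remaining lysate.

Most likely those four mice never got hot enough for long enough. I'll check the binder first, since it costs no lysate. If the two responders were warmest, that supports underheating, though final readings can't show time at temperature. I'll also compare strain, sex and age with spring, as strains can need cabinet settings several degrees apart to reach the same body temperature. If the strain changed, I'll find its setting on two or three mice, starting low and stepping up.

The antibody is less likely, given two responders. I'll test old and fresh aliquots on spring lysate or heat-shocked cells, confirming it detects inducible Hsp70 rather than Hsc70. If only the fresh one works well, I'll rerun once with shams and that control.

If both work, I'll keep the lysate and try Hspa1a qPCR on spare liver, though mRNA may have faded by six hours. Next cohort, I'll log temperatures every 15 minutes and start timing at target.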